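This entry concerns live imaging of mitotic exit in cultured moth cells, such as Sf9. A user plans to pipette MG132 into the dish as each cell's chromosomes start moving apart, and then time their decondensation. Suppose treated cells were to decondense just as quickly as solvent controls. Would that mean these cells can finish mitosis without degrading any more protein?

That result would not establish it. Drosophila S2 cells also exit after MG132 at anaphase onset, probably because inhibition develops too slowly, yet they arrest when anaphase starts 30–60 minutes after dosing. Check for a similar lag in moth cells. Dose marked metaphase cells alongside a vehicle dish, score complete movies, and plot fate against time from dosing to onset. Early exits followed by later anaphase arrests reveal your window, while no arrest at any stage suggests inactive or insufficient drug. Set the lead time from that plot before interpreting a negative result.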